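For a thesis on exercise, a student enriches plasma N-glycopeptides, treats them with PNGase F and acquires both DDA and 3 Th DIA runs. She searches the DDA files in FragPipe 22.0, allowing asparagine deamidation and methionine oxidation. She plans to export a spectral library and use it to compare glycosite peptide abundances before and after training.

1. When does library export sacrifice glycopeptide coverage?

With intact glycopeptides, version 22.0's default glyco-N-DIA workflow drops glycans lacking UniMod identifiers. Additional runs cannot rescue them, so direct Byonic searching with MS1-derived precursors is preferable for discovery.

2. Does that apply to her samples?

No. PNGase F removed the glycans and left deamidated sites. Deamidation and oxidation both have UniMod identifiers, so her peptides survive export.

3. How should she proceed?

She should build the DDA library, quantify the DIA runs with normal error control and compare abundances as planned.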